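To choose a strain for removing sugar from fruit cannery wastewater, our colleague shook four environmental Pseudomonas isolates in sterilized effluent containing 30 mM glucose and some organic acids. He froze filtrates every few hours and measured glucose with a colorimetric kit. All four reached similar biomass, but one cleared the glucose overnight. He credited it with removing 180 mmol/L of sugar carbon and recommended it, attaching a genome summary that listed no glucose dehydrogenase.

Assay the saved filtrates for gluconate before choosing an isolate. The apparent winner may simply be fastest at oxidizing glucose to gluconate, which gives no color in the kit but leaves all six carbons in the wastewater. Its unremarkable biomass is a reason to suspect this.

Include the uninoculated effluent and every time point, since an endpoint can miss the peak, and check for 2-ketogluconate. Define S as glucose plus gluconate plus any 2-ketogluconate, in mM. Compare isolates at matching times using 6 × [S(0) − S(t)] mmol/L of carbon, allowing for replicate variation. If 22 mM gluconate alone remained the next morning, for example, removal would be 48 mmol/L. His figure of 180 is only the ceiling. Finally, check that biomass is plausible given the carbon removed, including the organic acids.

The genome summary is no grounds for skipping this work. Bacteria with no annotated glucose dehydrogenase can still convert most of their glucose and consume the product much later, as happens in Burkholderia. No fixed correction transfers to these isolates.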